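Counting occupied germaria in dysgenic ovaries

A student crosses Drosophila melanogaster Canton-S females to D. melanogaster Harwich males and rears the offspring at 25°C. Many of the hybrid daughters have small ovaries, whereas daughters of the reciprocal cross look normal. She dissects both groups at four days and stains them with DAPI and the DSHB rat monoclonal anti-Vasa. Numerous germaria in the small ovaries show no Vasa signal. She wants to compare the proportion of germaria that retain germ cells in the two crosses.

The standard approach is to count a Vasa-negative germarium as empty, which fails if the germ cells make only a form of Vasa that the antibody cannot bind. That can happen in daughters of D. melanogaster mothers and D. simulans fathers. The rat monoclonal recognizes melanogaster Vasa but not simulans Vasa, and only the simulans protein has been detectable in those hybrids from the germarium through stage 3. Such ovaries require an antibody validated against both species.

Canton-S and Harwich, however, are both melanogaster strains. Their daughters are hybrids between strains, and the monoclonal recognizes the product of either vasa allele. The student should therefore score the slides she has.

Set the microscope on clearly stained germaria from the reciprocal cross, and locate each germarium by DAPI. Examine its full depth and call it occupied if it contains any Vasa-positive cell. For each female, divide occupied germaria by all germaria scored, then compare the crosses. State the antibody and how ovaries were selected, since omitting the smallest would understate the loss.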